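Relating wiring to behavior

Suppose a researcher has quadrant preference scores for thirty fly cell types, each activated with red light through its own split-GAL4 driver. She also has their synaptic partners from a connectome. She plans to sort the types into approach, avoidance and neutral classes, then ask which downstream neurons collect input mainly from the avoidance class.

Each score arises from two things happening together: the fly encounters red light, and the targeted neurons are activated. The first can produce a preference by itself. Empty split-GAL4 flies carrying the effector can be consistently attracted to red light, even where empty conventional GAL4 flies are indifferent.

Sorting around zero would then put neutral types in the approach class and moderately aversive types in the neutral class. The wiring analysis would inherit both mistakes and could overlook real convergence of avoidance pathways.

Establish the classes before counting synapses. Cross a stock with both empty hemidrivers to the same effector, and interleave its offspring with the experimental groups under matched rearing, retinal and illumination. For each type, calculate ΔPI = mean line preference index − mean control index, treating groups as replicates and correcting for multiple comparisons.

Reliably negative differences define avoidance, even at a raw score of zero, and reliably positive ones define approach. Reserve neutrality for confidence intervals inside a preselected margin, leaving the rest unresolved. Evidence for the attraction is narrow, so measure it locally instead of borrowing a correction.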